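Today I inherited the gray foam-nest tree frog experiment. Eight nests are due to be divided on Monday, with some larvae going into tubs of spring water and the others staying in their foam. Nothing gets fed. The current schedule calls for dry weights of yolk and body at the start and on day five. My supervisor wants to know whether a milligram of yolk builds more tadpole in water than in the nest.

I should add early samples and examine the guts of both groups before anything goes into the oven. Withholding food will not stop a tadpole from grazing the tub wall. Its gut could be full by day two, while its siblings in the foam still hold only yolk. Digested material would build tissue and the remainder would add weight, both flattering the water treatment.

I will collect at the split and at 6, 12, 24 and 48 hours, as well as day five. Each larva gets a ventral photograph under the dissecting scope, an opened belly if necessary, and three scores covering yolk, foreign contents and feces. Reports of this kind of ingestion are only qualitative, so I need to see for myself whether and when it starts.

For samples before that point, I will divide dry tissue gain by dry yolk loss for each nest and treatment, taking care to separate yolk from the gut coils. If ingestion starts early, emptying the day-five guts will not rescue those weights, because any tissue made from food would remain.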